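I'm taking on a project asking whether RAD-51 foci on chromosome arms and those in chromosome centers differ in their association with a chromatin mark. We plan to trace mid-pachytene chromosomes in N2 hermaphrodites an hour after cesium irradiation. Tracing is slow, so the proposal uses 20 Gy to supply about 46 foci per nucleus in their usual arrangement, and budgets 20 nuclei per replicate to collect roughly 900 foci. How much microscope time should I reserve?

The budget depends on that 46, which looks like 20 Gy multiplied by 2.3 breaks per Gy. Foci don't keep up with that prediction. In these worms, at this stage and time, the gain is about 0.7 per Gy from 10 to 30 Gy. I should expect about 19 per nucleus, endogenous foci included, so 20 nuclei would supply only 380.

Could I just triple the dose? That would spoil the arrangement we want to study. The arms normally carry about 80% of foci, but at 60 Gy they carry about two thirds, no more than their share of the length. At 100 Gy, foci favor the center and the axes are about a quarter longer. I have to stay at or below 30 Gy and trace more nuclei.

The yield also isn't the same in every lab, so I'll measure ours before fixing the schedule.

First, I'll give 0, 10 and 30 Gy to worms 22 to 24 hours past L4, fix them an hour later and stain them side by side.

Next, I'll take stacks with 0.2 micrometer spacing, deconvolve them and count mid-pachytene foci in about six gonads per dose. For merged tracks, I'll divide length by the mean diameter of one focus.

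Then I'll choose the dose. With a slope near 0.7, my first estimate is (target − 5) / 0.7, so a target of 22 needs about 24 Gy. With any other slope, I'll use our own curve under the same ceiling.

Finally, I'll divide 900 by the measured count. At 22 foci each, that comes to 41 nuclei. The report will describe chromatin around foci, since how closely they reflect the number of breaks is unproven.

I'll reserve a pilot session now, and pencil in twice the proposed imaging time at 24 Gy.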